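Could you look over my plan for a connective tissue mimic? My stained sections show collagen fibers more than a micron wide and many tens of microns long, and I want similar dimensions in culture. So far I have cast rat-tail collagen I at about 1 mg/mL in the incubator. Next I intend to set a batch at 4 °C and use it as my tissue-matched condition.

That batch would probably be labeled tissue-matched while its fibers were still too small. Instead, crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy to obtain long, thick bundles. Blend neutralized collagen (2.25 mg/mL) 1:1 with PEG in PBS (about 400 mg/mL), allow an hour at 37 °C, and wash twice. If you overshoot, increase PEG size at unchanged occupancy. Fibers then become shorter and thinner, possibly from increased viscosity, although PEG-free gels remain finest. These trends aren't widely replicated, so confirm dimensions against your sections.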